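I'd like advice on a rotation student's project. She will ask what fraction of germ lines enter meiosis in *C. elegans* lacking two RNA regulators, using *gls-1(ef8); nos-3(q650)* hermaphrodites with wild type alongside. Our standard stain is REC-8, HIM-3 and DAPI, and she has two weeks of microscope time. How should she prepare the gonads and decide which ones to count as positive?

She can use your standard stain as it is. Entry without detectable HIM-3 occurs in *gld-1(q485) gls-1(ef8)*, but it is not a general consequence of removing two RNA regulators. Her strain pairs *gls-1* with *nos-3*, and HIM-3 reports entry in that combination.

Have her grow both strains at 20°C, pick mid-L4 animals and dissect them 24 hours later. After fixation, she should apply monoclonal anti-REC-8 at 1:20 and anti-HIM-3 at 1:200, with anti-GLH-2 at 1:200 as the ordinary penetration control. Secondary antibodies follow at 1:500, along with DAPI.

She should read each intact gonad from the distal end. A germ line is positive when it has a region where HIM-3 comes on, nucleoplasmic REC-8 declines and nuclei take on a crescent shape. Residual REC-8 there is fine. A blocked germ line would keep nucleoplasmic REC-8 along its whole length and show neither meiotic nuclei nor HIM-3.

For each genotype, she should divide the positive germ lines by the total scored and report that as the fraction entering meiosis.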